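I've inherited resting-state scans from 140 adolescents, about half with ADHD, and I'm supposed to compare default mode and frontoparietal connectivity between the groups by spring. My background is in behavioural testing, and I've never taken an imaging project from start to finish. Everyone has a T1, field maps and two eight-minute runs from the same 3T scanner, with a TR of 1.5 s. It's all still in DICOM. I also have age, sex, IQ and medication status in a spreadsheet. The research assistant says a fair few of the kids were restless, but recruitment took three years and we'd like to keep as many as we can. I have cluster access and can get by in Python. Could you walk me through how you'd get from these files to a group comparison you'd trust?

I'd use fMRIPrep for preprocessing, XCP-D for denoising, and a regression on a few network averages. Your main threat is motion, which is greater in ADHD and can mimic a connectivity difference, so fix your exclusion rules and outcomes before comparing groups.

Convert the DICOMs to BIDS with dcm2bids, check that the field maps are linked to the runs, and run the BIDS validator and MRIQC. Take three participants through everything first. Run one fMRIPrep version in a container, allowing roughly eight cores, 32 GB and up to a day each. Inspect every report for poor alignment, distortion and missing coverage.

In XCP-D, use the 36-parameter model, filter at 0.01 to 0.08 Hz, and censor volumes with framewise displacement above 0.3 mm. Require five clean minutes across both runs, which lets many restless children stay. Breathing can inflate motion estimates, so check the traces before accepting heavy losses. If you still lose too many, ICA-AROMA with tissue and global signal regression preserves more volumes, though it usually leaves more artefact.

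Using the Schaefer 200 atlas, average the Fisher-transformed correlations within the default mode network, within the frontoparietal (labelled Control) network, and between them. Regress each on group, age, sex and mean displacement in statsmodels, apply Holm correction across the three tests, and report confidence intervals. With 70 per group, you have about 80% power for half a standard deviation before correction, so subtle differences could be missed.

Steady fidgeting and rare jerks can give the same mean displacement, so also compute each trace's median, spread, skewness, log maximum, frequency balance and Hurst index (persistence). Average these and the mean across runs, standardise, and refit with about five principal components replacing mean displacement. Add more if the features still predict residual connectivity in a permutation test. Report both models, since the features are noisy in short scans and adjustment can remove real ADHD differences.

I'd trust a result whose size holds up with those components, with 0.2 mm censoring, in a motion-matched subset, and without global signal regression. Check that correlations between motion and connectivity centre near zero, and report how excluded children differ, as they may be the most symptomatic. Add IQ in a secondary model, and examine medication within the ADHD group. Ask now who took stimulants on the scan day, since that affects both movement and connectivity and may not be what your spreadsheet records.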